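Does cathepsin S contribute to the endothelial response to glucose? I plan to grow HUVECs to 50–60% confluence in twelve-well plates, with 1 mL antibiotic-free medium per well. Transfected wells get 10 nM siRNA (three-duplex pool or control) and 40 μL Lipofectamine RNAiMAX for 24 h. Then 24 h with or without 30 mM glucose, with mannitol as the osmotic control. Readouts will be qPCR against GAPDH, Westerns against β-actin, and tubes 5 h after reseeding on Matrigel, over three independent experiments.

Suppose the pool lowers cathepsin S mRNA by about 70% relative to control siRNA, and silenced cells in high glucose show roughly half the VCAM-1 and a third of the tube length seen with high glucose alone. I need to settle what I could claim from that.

The main question is whether transfection injures the cells enough to mimic silencing. A twelve-well culture normally receives roughly 2 to 3 μL of RNAiMAX, so 40 μL is about 13 to 20 times the usual dose. Subconfluent HUVECs are sensitive to cationic lipid, and 24 hours at that level will probably cause substantial death and leave stressed survivors. That could readily cut tube length to a third and distort VCAM-1 expression. Normalising to GAPDH or β-actin would not correct for it.

The comparator compounds the problem. Knockdown is measured against control siRNA, which shares the lipid exposure, but VCAM-1 and tubes are compared with high glucose alone, which does not. Those differences combine silencing with lipid injury.

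The results would support only that the pool lowers cathepsin S mRNA in surviving cells. They would not establish a role in the glucose response, and control siRNA wells will probably form poor tubes too. Check whether 40 μL meant diluted complexes. Otherwise, titrate the reagent to about 1 to 3 μL, confirm viability and protein knockdown, and reseed equal viable cell numbers. Then compare the pool with control siRNA in normal glucose, mannitol and high glucose. A smaller glucose-induced change in healthy silenced cells would support the claim.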